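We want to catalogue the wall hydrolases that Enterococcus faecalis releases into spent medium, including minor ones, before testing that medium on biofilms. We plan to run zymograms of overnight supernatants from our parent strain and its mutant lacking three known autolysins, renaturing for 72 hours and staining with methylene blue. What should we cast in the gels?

Most people would worry about giving slow enzymes enough time, but your 72 hours is generous. My concern is that an enzyme must do more than cut to be counted: it must make material disappear. Whenever detection depends on a later consequence, activity that stops short of it goes unrecorded. In fission yeast, an efficient nuclease looks inactive in a killing assay if it cuts near a dispensable chromosome end, because the cells acquire a new end and live.

Normal walls can likewise outlast an attack, probably because their cross-links hold the cut pieces together. Your catalogue would then omit the minor enzymes.

At least one E. faecalis muramidase is invisible on parental walls but gives a band on autoclaved, poorly cross-linked cells. Use a ΔponA ΔpbpF ΔpbpZ derivative of your own strain, since another strain's walls may be barely digested. Harvest at OD600 about 0.3, wash and autoclave. Strip half with trichloroacetic acid and wash again, because removing wall polymers abolishes some activities and boosts others. Cast the halves separately at about 0.2% weight/volume, alongside identically prepared parental cells.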